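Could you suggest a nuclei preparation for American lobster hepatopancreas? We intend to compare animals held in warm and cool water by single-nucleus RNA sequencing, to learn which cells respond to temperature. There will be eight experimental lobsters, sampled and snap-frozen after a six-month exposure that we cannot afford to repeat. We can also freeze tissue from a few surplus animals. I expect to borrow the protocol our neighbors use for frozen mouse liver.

Try a detergent-free extraction alongside the usual one on your surplus lobsters before thawing anything from the experiment. Detergent is normal for frozen tissue, but in frozen whiteleg shrimp hepatopancreas, bench experience is that Tween-20 preparations are unusable, whereas plain mincing gives intact-looking nuclei. Those preparations may have differed in other ways, and lobster may behave differently, so let your own tissue choose.

Take paired 10–50 mg pieces from two or three animals. Drop each from dry ice into 1 mL of ice-cold, buffered salt solution with BSA, including 0.03% Tween-20 for just one member of each pair. Treat them identically from there. Mince for one minute, pipette for 30 seconds with a P1000 and 30 with a P200, and pass through 40 and 20 µm strainers. Wash with cold buffer containing RNase inhibitor, pellet at 500 g for five minutes at 4°C, and resuspend.

Count smooth, intact nuclei per milligram in trypan blue, and keep the detergent only if it matches or beats its absence. Even handsome nuclei can yield a useless library, so freeze backup pieces and start on the eight lobsters once RNA quality and a small sequencing run are satisfactory.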